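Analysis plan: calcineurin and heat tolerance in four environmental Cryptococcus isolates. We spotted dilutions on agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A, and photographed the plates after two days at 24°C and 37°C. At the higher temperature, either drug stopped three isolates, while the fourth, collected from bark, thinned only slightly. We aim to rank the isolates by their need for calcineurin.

The ranking will rest on deletions, and we expect deletion to harm the bark isolate more than either drug did. The drugs use different binding proteins, but both can inhibit incompletely in one strain. The sensitive isolates establish only that the stocks work.

We will obtain two independent catalytic-subunit deletions per isolate, ideally complemented at the native locus. Parents and mutants will be spotted in fivefold dilutions under the original conditions.

Dependence will be scored as untreated mutant against untreated parent. Losing n spots at 37°C, beyond any lost at 24°C, indicates roughly a 5^n-fold reduction. A mutant growing worse than its treated parent will suggest incomplete inhibition, while a drug that further impairs a mutant will suggest additional targets. Warm plates will then spend 48 hours at 24°C to separate arrest from death.

Before ranking the backgrounds, we will follow triplicate shaken cultures at both temperatures for up to 96 hours, because a mutant's advantage on agar may vanish in liquid. Any advantage confined to plates will be reported as specific to agar.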